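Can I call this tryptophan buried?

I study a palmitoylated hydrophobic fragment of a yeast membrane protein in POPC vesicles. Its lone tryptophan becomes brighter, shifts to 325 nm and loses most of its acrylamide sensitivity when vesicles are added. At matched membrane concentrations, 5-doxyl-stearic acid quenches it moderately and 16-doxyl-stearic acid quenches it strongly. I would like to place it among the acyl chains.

Yes, you can. The comparison becomes misleading when an anchored peptide responds to 16-doxyl alone, since that label can probably swing up and quench a residue at the surface. Your tryptophan responds to 5-doxyl as well, as a buried residue should, and its spectrum and protection from water agree.

Go ahead with the usual analysis. For each probe, plot unquenched over quenched intensity against its membrane concentration, then compare slopes. The steeper 16-doxyl slope puts your residue in the hydrocarbon region, nearer that label's average depth.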